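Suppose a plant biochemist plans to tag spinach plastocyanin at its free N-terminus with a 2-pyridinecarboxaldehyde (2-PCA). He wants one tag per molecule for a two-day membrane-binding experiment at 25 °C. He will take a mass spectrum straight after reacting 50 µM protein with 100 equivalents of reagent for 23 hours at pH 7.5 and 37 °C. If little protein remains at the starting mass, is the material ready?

Peaks in such a spectrum arise because every tag shifts the whole protein's mass, either by the dehydrated adduct's mass or by 18 Da more. Both forms count as tagged.

**1. Why is a shrinking starting peak insufficient?**

It shrinks whether molecules gain one tag or several. He must count the shifts. Nor does it show permanence: RNase A sheds over half its 2-PCA label in two days at 37 °C.

**2. Could he assume that cleanup removes any second tags?**

No. Dialysis strips them from RNase A and myoglobin, yet they persist on the lysine-free cytochrome CjX183-D. Those proteins cannot tell him what plastocyanin will do. He should dialyze an aliquot for 24 hours at 4 °C and judge selectivity from a fresh intact mass spectrum.

**3. What decides whether he proceeds?**

He should keep that aliquot dialyzing for two days at 25 °C and recount. If extras outlasted the cold dialysis or too little tag remains, he screens other reagents in the same way. If neither happens, he starts the binding experiment.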